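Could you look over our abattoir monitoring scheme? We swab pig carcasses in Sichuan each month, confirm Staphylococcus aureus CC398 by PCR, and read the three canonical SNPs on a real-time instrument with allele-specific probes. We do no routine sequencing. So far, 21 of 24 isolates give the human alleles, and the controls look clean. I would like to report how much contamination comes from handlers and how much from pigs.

Your probes only exclude the classic livestock lineage. China has another animal-adapted CC398 clade, including pig MRSA, that gives human alleles, so those 21 cannot yet be attributed to handlers. Sequence them and build a recombination-masked core-genome tree with international references and Chinese animal and human genomes, including methicillin-susceptible ones. Call isolates regional livestock when they cluster firmly with animal isolates and lack a complete immune evasion cluster (scn, chp, sak). Expect tet(L) rather than tet(M) as support. PCR for these genes helps meanwhile, but cannot replace placement in the tree.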